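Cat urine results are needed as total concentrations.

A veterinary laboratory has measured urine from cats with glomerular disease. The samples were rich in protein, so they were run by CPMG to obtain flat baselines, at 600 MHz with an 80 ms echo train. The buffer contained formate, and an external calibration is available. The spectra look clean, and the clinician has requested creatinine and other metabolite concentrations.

Reporting the integrals directly would understate metabolites that bind protein, especially in the most protein-rich samples. Under fast exchange, the lost signal shows up as extra linewidth.

Measure half-height widths in Hz in each sample and in matched protein-free standards. Subtract the standard width from each metabolite's sample width, then remove shimming effects by subtracting the same difference for formate. Multiply each visible concentration by about 1 + 0.567 × this excess. Vanished peaks cannot be recovered. Confirm that this empirical factor suits cat urine by extracting a few aliquots with methanol.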